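Why would a retreating cell edge look tense? A membrane tension probe gives a high reading in a thin band around a cell's underside, whichever way the edge moves. The likely explanation is that the image includes free membrane rising beside the glass-bound membrane, and free membrane reads higher.

The general point is that a signal may come from next door to the place that gets the credit.

Exercise.

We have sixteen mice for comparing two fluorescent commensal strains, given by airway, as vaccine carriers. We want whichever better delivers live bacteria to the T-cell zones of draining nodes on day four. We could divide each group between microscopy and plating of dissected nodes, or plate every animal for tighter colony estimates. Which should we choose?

Solution. Plating samples a larger territory than the one we care about, so anything in the extra territory inflates the result. The T-cell zone matches the cell's underside, and the capsule and adjoining lymphatics match the rising membrane. More replicates would only measure the mixture more precisely, and we might pick the strain that lodges best outside. The membrane's rim can be excluded by distance from the edge, but homogenising destroys all positions, so we need separate specimens.

Divide the groups. A node can produce hundreds to a thousand colonies with scarcely a bacterium in its lymphoid tissue, though the amount must be established for each organism. For each strain, plate four mice to show viability and image four with the node's surroundings preserved. Stain 10 µm sections from several depths for CD3, B220 and nuclei. Tile each section entirely, tally bacteria by compartment, and rank the strains by their T-cell zone counts.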